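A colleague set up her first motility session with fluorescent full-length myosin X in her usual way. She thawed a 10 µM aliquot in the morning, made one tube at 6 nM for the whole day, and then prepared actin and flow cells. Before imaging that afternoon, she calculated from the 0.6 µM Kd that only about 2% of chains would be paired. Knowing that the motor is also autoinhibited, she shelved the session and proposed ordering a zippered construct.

The order is premature. Her calculation may describe the tube that stood all day, but her stock was about 84% dimer, and dilution need not separate those pairs instantly. Kd does not give their lifetime, and autoinhibition can leave enough active motors.

She should reverse her sequence: build the flow cells first, then dilute fresh stock for each one and load immediately. Handled this way, native myosin X gives usable runs without cargo. Dimer survival is the probable, unconfirmed explanation, which she can test by comparing run frequencies with a deliberately aged dilution.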